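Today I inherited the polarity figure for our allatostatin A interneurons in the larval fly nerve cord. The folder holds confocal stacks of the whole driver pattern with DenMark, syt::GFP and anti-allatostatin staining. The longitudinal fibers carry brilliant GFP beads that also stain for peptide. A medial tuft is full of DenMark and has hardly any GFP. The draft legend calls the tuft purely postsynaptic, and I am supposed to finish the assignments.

I can't keep that legend yet. The GFP sits where the peptide sits, so syt::GFP may mainly be reporting dense-core vesicles. Small clear vesicles carrying a classical transmitter could be in the tuft unseen. Those brilliant beads are no positive control for them.

First I need single-cell clones with a membrane marker, since one cell's axon crossing another's dendrite would look mixed. Then comes the essential addition, nsyb::GFP, compared region by region with syt::GFP, peptide and DenMark. Dscam17.1::GFP would also serve for dendrites, but GFP::shal2 might miss fine twigs.

I'll score input, synaptic output and peptide release separately. If the tuft has DenMark and nsyb::GFP without peptide, it probably both receives and makes synapses. All markers together would suggest peptide release as well. Peptide-rich beads lacking DenMark suggest peptide output, often non-synaptic. DenMark alone earns an input label only after both vesicle reporters are tested. Faint, even signal along the primary neurite is probably transport.

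Disputed regions go to serial-section immunogold electron microscopy, where I'll require clustered clear vesicles or a dense bar opposite a postsynaptic thickening. T-bars may be rare. An active-zone reporter could help beforehand, though I can't treat it as validated here.

If our antibody fails on sections, I'll express a peptide with a proven antibody and check that its native projections can be told apart from my cells. To catch exocytosis, I'll incubate in 0.4% tannic acid for 30 minutes before fixation. I must section between the beads too. Gold will miss many peptide-poor profiles, so a handful of synapses would establish output without giving its share.

This concern rests on one cell class, with reporter preferences inferred from staining, and my tuft could still be purely receptive. For now the legend will read, "Input likely; synaptic output unresolved."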